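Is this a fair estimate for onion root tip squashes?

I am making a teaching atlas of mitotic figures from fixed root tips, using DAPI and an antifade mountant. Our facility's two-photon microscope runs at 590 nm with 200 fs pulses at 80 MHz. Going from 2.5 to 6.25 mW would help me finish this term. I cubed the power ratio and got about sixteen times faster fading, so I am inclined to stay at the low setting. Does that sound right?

Sixteenfold probably overstates the fading and would keep you scanning slowly for little benefit. Mounted DAPI at this wavelength tends to bleach with an exponent between 1 and 2, so your 2.5-fold increase should fade it about 2.5–6 times faster. Signal, with an exponent near 1.7, rises almost fivefold before saturation. Collect about a fifth as many frames, and bleaching per picture stays near its present level. Evidence is scarce and your squashes may differ, so record decays on untouched areas at three powers. Pick the quickest setting with acceptable fading per detected photon.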